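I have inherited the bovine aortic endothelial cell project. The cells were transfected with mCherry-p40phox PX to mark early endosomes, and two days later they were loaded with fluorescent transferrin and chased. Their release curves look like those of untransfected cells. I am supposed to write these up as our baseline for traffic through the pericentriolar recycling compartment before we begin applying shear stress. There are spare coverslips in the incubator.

A release curve arises from transferrin leaving by every available route, so it cannot tell me which route was used. The PX domain sequesters PI3P and can act like a Vps34 inhibitor. Rab11a scatters and the central compartment disappears, while transferrin exits on schedule, apparently straight from early endosomes.

What I need most is a picture of where things are. I will load transferrin for 45 minutes, fix, and stain Rab11a and γ-tubulin, comparing expressing cells with untransfected neighbours, mCherry alone and non-binding PX R57Q. I need confocal stacks because the cluster can hide under the nucleus.

For each cell, I will divide background-corrected Rab11a in the juxtanuclear, subnuclear and peripheral zones by the total, and calculate transferrin's 3D Manders overlap with Rab11a. Plotting these against mCherry intensity will show whether any expression level matches the controls, since faint cells can be affected too.

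The probe effect is known from fibroblasts, so endothelium needs this check. If only the controls keep their cluster, our baseline must come from probe-free cells stained for EEA1.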